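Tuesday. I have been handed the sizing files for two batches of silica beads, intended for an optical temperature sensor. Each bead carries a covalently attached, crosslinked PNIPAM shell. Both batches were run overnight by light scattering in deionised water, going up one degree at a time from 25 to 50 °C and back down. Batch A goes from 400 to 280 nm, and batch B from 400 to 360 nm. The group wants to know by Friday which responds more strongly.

These numbers come from Brownian motion: warm PNIPAM sheds water, the beads diffuse more readily, and the software converts diffusion to diameter using the viscosity at that temperature. Could anything else be setting the hot size?

With loose, uncrosslinked chains, yes. Those can reassemble into globules whose size depends on the speed of heating and then persists in water. An overnight climb could make a good batch look nearly inert, and I would want a fast jump to 60 °C before judging B.

But these shells are crosslinked and bonded to their cores. The chains cannot leave to build new particles, so each shell should simply relax to its equilibrium thickness. The overnight runs suit the job, and I need no new measurements.

I'll make the routine checks on viscosity settings, stable readings and overlap of the cooling curves. Using 100 × (1 − hot/cold), A loses 30% of its diameter and B loses 10%. Provided those checks pass, I'll report A as the stronger responder and attach both curves.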